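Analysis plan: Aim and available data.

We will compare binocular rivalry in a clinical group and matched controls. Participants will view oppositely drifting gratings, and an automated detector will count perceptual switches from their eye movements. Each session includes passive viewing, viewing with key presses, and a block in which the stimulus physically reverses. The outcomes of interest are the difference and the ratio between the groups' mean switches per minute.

We will calibrate the detector before comparing groups. A correlation with reports, even near 0.9, will not count as sufficient validation, because optokinetic nystagmus tends to overcount slow switchers and undercount fast ones. The raw contrast is thus a probable underestimate.

Within each group, we will fit M = hT + f, where M is detector rate, T reference rate, h the proportion detected, and f a steady false alarm rate. This model is plausible but thinly supported. We will check it against the physical reversals, since key press noise also flattens slopes. Misses will be attributed to brief percepts only if event matching shows them concentrated there.

If coefficients, blinks and tracking loss are comparable, the difference will be (M2 − M1)/h and the ratio (M2 − f)/(M1 − f). Unequal errors could instead exaggerate the contrast, and will prompt separate corrections using T = (M − f)/h.

Intervals will come from bootstrapping participants through both stages. We will verify corrected rates in held-out data, publish raw values alongside them, and acknowledge that passive viewing may alter the coefficients.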